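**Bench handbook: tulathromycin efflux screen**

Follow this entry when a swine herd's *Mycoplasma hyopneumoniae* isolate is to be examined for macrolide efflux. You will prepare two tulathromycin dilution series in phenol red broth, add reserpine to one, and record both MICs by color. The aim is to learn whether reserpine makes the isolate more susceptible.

1. Default to 5 µg/mL reserpine, which preserves growth while revealing large shifts. Adding the conventional 20 µg/mL suppresses growth by itself and can give false evidence of efflux.
2. Check each herd isolate's tolerance beforehand in antibiotic-free broth, since those effects are known for the ATCC 25934 lineage in one medium.
3. Equalize solvent between series. Reserpine is the probable inhibitor, but solvent may contribute.
4. Run reserpine-only, solvent-only and untreated controls to expose slowed growth. Compare MICs only when all three change color together.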